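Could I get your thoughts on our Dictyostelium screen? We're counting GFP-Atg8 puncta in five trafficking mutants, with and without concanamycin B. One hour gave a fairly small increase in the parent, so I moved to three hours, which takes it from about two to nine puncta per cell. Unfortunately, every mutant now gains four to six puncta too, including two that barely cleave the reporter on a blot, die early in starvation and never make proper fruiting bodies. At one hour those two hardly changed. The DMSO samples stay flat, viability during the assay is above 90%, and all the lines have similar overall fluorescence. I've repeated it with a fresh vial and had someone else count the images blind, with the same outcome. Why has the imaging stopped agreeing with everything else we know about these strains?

My best bet is that three hours of concanamycin is producing puncta that don't depend on autophagy. Prolonged V-ATPase inhibition disrupts endosomal traffic and the contractile vacuole, and GFP-Atg8 can label aggregates or other membranes even in healthy-looking cells. The parent may also approach a plateau as puncta cluster or fuse, while mutants with a trickle of activity catch up. Either would be reproducible with a fresh vial and blind counting. I'd trust the cleavage, survival and development results, which agree with your one-hour images.

Less likely, those two mutants make autophagosomes but cannot degrade them, and neutralising acidic compartments reveals previously quenched GFP. Puncta only show that Atg8 has gathered somewhere, whereas cleavage requires delivery and proteolysis.

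To separate these, run the parent, the two mutants and an atg1, atg5 or atg7 null carrying the same reporter at 0, 30, 60, 90, 120 and 180 minutes, with matched DMSO controls. If the null also gains puncta, the late signal is not a clean measure of autophagy. If it stays flat while the parent levels off and the mutants keep climbing, you are seeing catch-up. A lipidation-defective GFP-Atg8 reporter is a useful extra control. Measure punctum size and intensity too, starting with your existing images, because autophagy mutants often collect GFP-Atg8 in large aggregates. Judge the null by its change over DMSO for the same reason.

For the screen, choose one time after the parent reproducibly gains puncta but before the null responds or counts plateau, even if inhibition is still incomplete. Check for neutralisation in cells loaded overnight with FITC-dextran and TRITC-dextran, whose compartments should turn yellow. Ninety minutes is a reasonable guess at 1 µM, but the window can be narrow, so confirm over three experiments that any change in the null is too small to affect your ranking. Compare absolute gains over DMSO alongside log2 ratios and raw means. Starving the cells may strengthen the early signal, but needs its own calibration. Keep cell density and time in buffer identical across strains.

If no window works, change the dose or try one hour with EDTA-free protease inhibitor cocktail at 2.5 times the recommended concentration, calibrated the same way. Failing that, rank the mutants by cleavage of a cytosolic cargo such as GFP-PgkA, and use tandem RFP-GFP-Atg8 without concanamycin to see where each stalls. Few red-only puncta would indicate poor delivery or acidification.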